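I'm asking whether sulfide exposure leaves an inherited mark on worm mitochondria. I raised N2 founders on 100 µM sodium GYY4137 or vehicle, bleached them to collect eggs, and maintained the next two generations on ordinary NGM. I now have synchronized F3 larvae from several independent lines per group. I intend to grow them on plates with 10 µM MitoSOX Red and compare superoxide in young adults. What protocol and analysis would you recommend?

Growing these larvae directly on the dye is fine. GYY4137 causes trouble when it shares a plate with MitoSOX, where it can quench the probe and make worms look low in superoxide. In your design, only the founders met the donor. Bleaching and two generations on ordinary agar lie between that exposure and the staining plates, so you can run the standard assay.

1. Prepare a single batch of seeded plates with MitoSOX at 10 µM over the full agar volume, and shield them from light. Assign plates randomly to lines.
2. Put similar numbers of F3 larvae on each plate, with enough food to avoid starvation. Place siblings on dye-free plates to provide autofluorescence values.
3. Grow everything in darkness at 20°C. Select young adults by stage, since a developmental delay could otherwise pass for an inherited redox change.
4. Transfer the adults to plain seeded plates for one hour so that dye in the gut does not inflate the measurement.
5. Code the samples and mount them all in the same way. Choose settings that leave the brightest animals unsaturated, keep those settings throughout, and alternate between groups during the session.
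6. Outline the terminal pharyngeal bulb in each raw image and record its mean intensity. Subtract the mean of the unstained siblings.
7. Average the corrected values within each line. Divide the mean of the donor-descended lines by the mean of the vehicle-descended lines, and report a confidence interval using lines as the replicates. Worms within a line share their ancestry and are not independent.
8. Measure membrane potential in siblings, because MitoSOX accumulation depends on it in any experiment.

If the donor-descended lines are consistently dimmer and their membrane potential is comparable, take the usual reading that there is less probe oxidation in their mitochondria, consistent with lower superoxide. Support that conclusion with an independent mitochondrial redox measurement, as you would for any result from this dye.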